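How long would you watch before deciding that nothing was going to happen? People who refold multi-subunit enzymes have to ask this. A chaperone can keep nearly finished subunits apart by catching and releasing them, so activity climbs only after a lag, and the first readings write off perfectly good protein.

Those who mix TANGO2-family proteins with oxidised heme must ask it too. The absorbance peak that announces binding may be hours away, perhaps because reduced heme is the preferred partner. In both, patience learned on quick samples runs out before a slow one answers. That brings me to your project.

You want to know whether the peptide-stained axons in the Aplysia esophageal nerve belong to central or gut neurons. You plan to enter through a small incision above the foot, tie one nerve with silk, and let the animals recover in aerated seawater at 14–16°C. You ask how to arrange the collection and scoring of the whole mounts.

You too must pick a moment to stop, and if you calculate it from the swiftest thing happening, a more gradual change will escape you. Fast axonal transport will suggest the next morning. That would be your first enzyme reading or premature spectrum, and the normal-looking nerve would have you doubting good surgery.

Please leave the animals for 72 hours. Staining looks untouched after a day and can't be trusted after two. Then fix overnight, keeping both nerves on the ganglion, and judge each segment against the unoperated side. Look for dimming, probably from degeneration, because a bright collar at the knot may never form. Our knowledge comes from a single peptide, so keep a few animals longer if you can. If the stretch between ganglion and knot fades, most of your cell bodies lie toward the gut.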